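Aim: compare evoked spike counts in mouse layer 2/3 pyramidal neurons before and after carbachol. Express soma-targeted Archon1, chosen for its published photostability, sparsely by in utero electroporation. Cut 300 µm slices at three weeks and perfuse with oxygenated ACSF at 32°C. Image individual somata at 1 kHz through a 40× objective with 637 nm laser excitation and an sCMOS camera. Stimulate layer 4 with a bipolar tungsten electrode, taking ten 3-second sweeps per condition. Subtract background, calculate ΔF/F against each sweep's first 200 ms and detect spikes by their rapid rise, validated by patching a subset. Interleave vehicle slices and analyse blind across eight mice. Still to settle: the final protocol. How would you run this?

Archon1 is dim and needs intense red light, so I first wonder whether the later carbachol sweeps will be harder to read than the baseline ones. Each cell receives about a minute of recorded illumination, which is modest for a photostable indicator. Some bleaching or local heating is possible, but perfusion carries heat away, and the vehicle slices should reveal drift from light exposure, repeated stimulation or slice ageing.

Next I ask whether this tissue gives the indicator what it needs. Archon1 requires retinal, which mammalian brain generally supplies without supplementation. Single-photon imaging also needs little competing fluorescence, and a 300 µm slice scatters much more than a cultured monolayer. However, sparse expression, soma targeting and red excitation all help isolate one cell. Three weeks allows ample expression, and the tissue is too young for much lipofuscin.

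Carbachol could depolarise the neurons or cause firing during the first 200 ms, shifting the fluorescence baseline. That would trouble me if the outcome were absolute voltage, but a small shift in the denominator barely changes a spike's rapid rise. Sampling at 1 kHz gives only a frame or two per spike, so smaller spikes within bursts could be missed. Pyramidal spikes at 32°C should be broad enough to count, though, and the patched subset tests detection directly.

The stimulus creates no electrical artefact in the optical trace, and synaptic potentials usually rise more slowly than spikes. Carbachol may alter transmitter release from layer 4 as well as the imaged cell's excitability, but both belong in the stated comparison of evoked counts.

I would run the protocol as planned. I am fairly confident that the main risks, optical drift and missed spikes, are adequately covered by the vehicle slices and patch validation.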